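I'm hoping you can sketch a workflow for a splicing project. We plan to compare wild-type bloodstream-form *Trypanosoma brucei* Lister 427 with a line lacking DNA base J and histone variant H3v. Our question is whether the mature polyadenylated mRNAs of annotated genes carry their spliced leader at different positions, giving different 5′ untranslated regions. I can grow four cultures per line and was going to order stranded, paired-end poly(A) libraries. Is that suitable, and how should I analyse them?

Your order is suitable. The genotype would call for two library types if you were asking about antisense RNA. In bloodstream-form Lister 427, this double mutant shows antisense peaks with poly(A) selection and broad increases with rRNA depletion, so either alone gives an incomplete account. You are asking only about mature polyadenylated mRNAs, however, and poly(A) selection is the right way to collect them.

1. Harvest all eight cultures at matched density. Extract the RNA gently and treat it with DNase. Selection holds each message by its tail, so the molecule must be intact for its 5′ end to come along.
2. Prepare one stranded poly(A) library per culture, handling both lines in the same batch. Sequence generously, because only a small share of reads will cross a leader junction.
3. Find reads containing the end of the spliced leader, trim that portion, and align the remainder with its mate to the Lister 427 genome. The position where the leader joined marks the splice acceptor site.
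4. Keep uniquely placed reads and assign each site to its annotated gene on the same strand. Count the reads supporting each site in each culture.
5. Calculate site usage as the junction reads at that site divided by all junction reads for that gene. This separates a change in site choice from a change in the gene's overall abundance.
6. Drop genes with too few junction reads to estimate a proportion. Compare the lines with a differential usage test that takes raw counts and treats cultures as replicates, and correct for multiple testing.
7. For each gene that shifts, report the change in usage and the distance from each site to the start codon.

This will give you the 5′ untranslated regions present in each line's mature mRNA. Place the order for eight poly(A) libraries.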